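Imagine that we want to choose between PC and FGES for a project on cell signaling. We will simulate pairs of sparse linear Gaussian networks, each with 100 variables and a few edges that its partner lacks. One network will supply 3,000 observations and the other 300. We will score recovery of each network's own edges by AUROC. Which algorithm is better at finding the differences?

Most people would begin by reducing the 3,000 observations to 300, hoping to remove edges that only look unique because one side has more data. For the larger dataset's own edges, however, that brings no gain in AUROC. Bootstrapping at full size does as well or better. Match sizes everywhere, and you risk judging an algorithm below its best.

So give each algorithm three batches of data, with perhaps 100 resamples per batch. In batch A, draw 3,000 rows with replacement from the large dataset. In batch B, draw 300 with replacement from the small one. In batch C, draw 300 without replacement from the large one. Fit every resample and record each edge's frequency in each batch.

For edges unique to the large dataset, rank by A minus B. For edges unique to the small one, rank by B minus C. Compute AUROC against the true differences, treating oriented and unoriented edges separately. In that second direction, expect matching mostly to tie with full-size bootstrapping, with its gains largely limited to PC's oriented edges.

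Why the asymmetry? We know that subsampling lowers edge frequencies. Our best guess is that this removes too much signal when those are the edges you seek, whereas in the other direction it merely reduces the number you subtract. Drawing with or without replacement might play a part too.

Is this recipe sure to work? No. The AUROC rule does hold for networks like ours, with both algorithms, up to our tenfold ratio. But it may deliver only a tie, precision can remain poor, and matching sometimes worsens precision-recall and cross entropy. You can check the alternatives at no extra fitting cost by also scoring C minus B and B minus A.

For this benchmark, then, compare PC with FGES on A minus B for the large dataset's edges and on B minus C for the small one's.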